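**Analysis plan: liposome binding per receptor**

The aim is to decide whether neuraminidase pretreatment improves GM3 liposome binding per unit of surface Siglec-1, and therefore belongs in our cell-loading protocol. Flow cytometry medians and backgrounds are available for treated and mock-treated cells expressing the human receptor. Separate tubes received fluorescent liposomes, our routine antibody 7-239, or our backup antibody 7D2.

The customary calculation divides liposome signal by routine antibody signal. Here that could make us reject a useful pretreatment: cell-surface sialic acids mask Siglec-1 from both liposomes and the nanomolar antibody 7-239, so desialylation raises numerator and denominator together.

We will instead use 7D2, which blocks ligand too but responds little to unmasking. With R defined as the treated/mock ratio of background-subtracted medians, the approximate gain per receptor is R(liposomes)/R(7D2). Because this reference has limited validation, a substantial rise in both antibodies will trigger surface biotinylation and immunoblotting before we decide.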